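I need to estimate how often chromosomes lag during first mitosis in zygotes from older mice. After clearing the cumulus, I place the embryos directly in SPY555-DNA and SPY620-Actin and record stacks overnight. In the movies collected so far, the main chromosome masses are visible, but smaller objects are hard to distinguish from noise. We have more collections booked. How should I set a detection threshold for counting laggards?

Improve the labeling before choosing a threshold, because laggards buried in noise will be missed at any useful cutoff. For the next collection, dissolve the zona in acid Tyrode's, retrieve the zygotes immediately, and wash through KSOM before staining. Although the dyes are small, this reportedly strengthens labeling substantially. The evidence is only qualitative, so check against intact siblings at matching, unsaturated settings. Choose a fresh exposure and threshold on zona-free embryos, as your old exposure may saturate them. Include unstained intact and zona-free controls to check that removal leaves division timing normal.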